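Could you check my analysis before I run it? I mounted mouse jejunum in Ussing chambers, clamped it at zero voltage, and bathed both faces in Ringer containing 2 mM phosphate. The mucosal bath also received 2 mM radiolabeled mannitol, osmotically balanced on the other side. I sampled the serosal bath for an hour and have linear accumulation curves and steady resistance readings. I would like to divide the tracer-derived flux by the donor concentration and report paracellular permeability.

Flux across an epithelium is the sum of what passes between the cells and what is carried through them. When the measured solute has a carrier, even a scarce and saturated one can supply much of the total at 2 mM. You would then need to reverse the gradient in matched tissue and see equal fluxes before calling the movement paracellular.

Your label, however, is on mannitol, which has no appreciable carrier-mediated route across jejunum. The phosphate is only a buffer ingredient and contributes nothing to your counts. Your planned calculation is right.

Convert counts to amounts using the donor's specific activity, correcting for the samples you withdrew. Fit the steady slope of cumulative amount against time, and divide by the exposed area to get J. Then calculate P = J/C. With J in nmol/cm²/s and C entered as 2,000 nmol/cm³, P comes out in cm/s. Apply your usual resistance criteria, since damaged edges also pass mannitol, and report the result as paracellular permeability to mannitol.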